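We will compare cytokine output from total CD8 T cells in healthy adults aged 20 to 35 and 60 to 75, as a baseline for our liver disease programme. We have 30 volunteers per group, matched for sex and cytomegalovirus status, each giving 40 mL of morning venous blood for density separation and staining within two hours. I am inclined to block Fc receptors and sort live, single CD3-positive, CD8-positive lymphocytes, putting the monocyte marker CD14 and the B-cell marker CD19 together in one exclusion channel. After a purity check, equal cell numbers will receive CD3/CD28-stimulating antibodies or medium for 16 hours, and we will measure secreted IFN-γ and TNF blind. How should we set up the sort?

An exclusion channel works only if the cells we want stay negative in it, and T cells can pick up membrane proteins from their neighbours. CD8 cells can acquire CD14 from myeloid cells, notably in the liver, so a CD14 gate could discard real T cells there, although results on how many carry it vary between labs. Our samples, though, are healthy peripheral blood, where such cells are rare. Even if we lost one cell in a hundred, and it secreted three times the average, output per cell would fall by only about two percent. Events positive for both CD3 and CD14 here will often be T cells stuck to monocytes, which we want removed because monocytes make TNF and alter T-cell activation. Processing within two hours also limits aggregation in the tube.

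Staining CD3 could begin to signal, or occupy sites needed by the stimulating antibody. But soluble antibody during an ordinary cold stain provides little cross-linking, and Fc blocking reduces it further. Both age groups receive the same handling, followed by 16 hours of much stronger stimulation, while the medium wells will reveal any secretion provoked by sorting.

Over decades, the CD8 pool itself shifts from naive towards memory and effector cells, some of which lose CD28. Equal cell numbers will therefore contain different mixtures, with different responses to costimulation. That would matter if we were claiming that equivalent cells change with age. Our question concerns total CD8 output, so the mixture is part of what we want to measure. Matching for cytomegalovirus handles a major outside influence on it, and morning collection limits variation from the daily movement of cells between blood and tissues.

We can be reasonably confident that none of these effects distorts the intended comparison, so we should set up the sort as proposed. We block Fc receptors, gate live, single lymphocytes, exclude CD14 and CD19 together in one channel, and collect the CD3-positive, CD8-positive cells. The purity check and stimulation can then follow as planned.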